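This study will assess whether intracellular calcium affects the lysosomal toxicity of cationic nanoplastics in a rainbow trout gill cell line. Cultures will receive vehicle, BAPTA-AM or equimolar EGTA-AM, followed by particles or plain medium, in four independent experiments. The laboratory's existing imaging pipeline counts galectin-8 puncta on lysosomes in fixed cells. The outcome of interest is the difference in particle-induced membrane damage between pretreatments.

Galectin-3 will be added as the primary damage marker, with galectin-8 analysed separately as a response. Galectin-8 recruitment can require local Ca²⁺ release, so the existing pipeline could report near-complete protection by BAPTA-AM despite continuing injury. Galectin-3 recruitment withstands chelation. This evidence comes from human macrophage phagosomes, and co-staining will test whether it holds in trout cells.

After validating the antibodies in trout, we will select an exposure giving clear, unsaturated galectin-3 labelling with vehicle. All channels will be segmented independently. D will be the number of galectin-3-positive lysosomes per cell, or their fraction if lysosome numbers differ. We will calculate ΔD = mean D(particles) − mean D(medium) for each pretreatment and compare values paired by experiment.

We will also report the proportion of galectin-3-positive lysosomes bearing galectin-8, without pooling the markers. Loss of galectin-8 with sustained galectin-3 will be read as probable recruitment failure. Release of preloaded dextran will be used to confirm protection if both decline, and to assess small lesions, since galectin-3 mainly marks extensive damage.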